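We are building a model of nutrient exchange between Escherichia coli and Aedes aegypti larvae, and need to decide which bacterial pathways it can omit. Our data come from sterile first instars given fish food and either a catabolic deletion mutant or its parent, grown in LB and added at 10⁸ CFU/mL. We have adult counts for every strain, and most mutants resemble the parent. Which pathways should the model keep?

Larvae can draw on two bacterial supplies: material the cells bring from broth, and material they make from the diet. As a working approximation, write

supply = N × q + P,

where N is the number of cells added, q is their nutrient content per cell, and P is production in the well. A catabolic deletion should mainly lower P. If N × q nearly meets larval needs, mutant and parent yield equally many adults, however precisely you count. Dropping to 10³ CFU/mL shrinks that term 100,000-fold, leaving development dependent on P.

So retest before pruning. Run washed mutants and parent at both doses, with equal food and uninoculated controls, checking that the parent succeeds at the low dose. Score adults for 14 days and compare strains within doses. Because poor growth also lowers P, plate water and fourth instars.

Keep pathways whose deletion costs adults despite normal counts, confirming by complementation. Omit only those whose low-dose confidence interval excludes a meaningful loss. This mechanism is inferred, and masking is established only for fatty acid degradation.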